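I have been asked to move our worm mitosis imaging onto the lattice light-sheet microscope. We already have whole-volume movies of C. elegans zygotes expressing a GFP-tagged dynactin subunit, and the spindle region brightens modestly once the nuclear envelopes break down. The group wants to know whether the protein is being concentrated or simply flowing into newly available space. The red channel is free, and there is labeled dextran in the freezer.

I need a reference that enters without concentrating, which rules out our dextran. It accumulates in this region after envelope breakdown, whatever the microscope, and different sizes do so with similar timing. Dividing by it could cancel my signal. Chemistry comes first, so I will inject nonreactive rhodamine-labeled polyethylene glycol (PEG), large enough to stay outside intact pronuclei. Evidence that PEG stays passive is limited, so I will confirm that its spindle-to-cytoplasm ratio settles near one. Then I can normalize each channel to its initial embryo intensity and divide protein by PEG after that plateau.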